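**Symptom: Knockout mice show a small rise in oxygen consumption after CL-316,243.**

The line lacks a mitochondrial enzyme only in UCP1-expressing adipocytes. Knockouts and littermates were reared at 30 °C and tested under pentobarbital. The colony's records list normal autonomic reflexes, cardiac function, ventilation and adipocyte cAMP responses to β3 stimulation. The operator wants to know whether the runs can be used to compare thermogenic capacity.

Dismissing these runs as an anesthesia artifact would waste valid data. That concern applies to mice with body-wide sympathetic impairment, whose hearts and lungs probably cannot support thermogenesis under pentobarbital. Such animals need awake testing.

Here, the deletion is confined to adipocytes, and autonomic and cardiopulmonary function are normal. CL can also signal normally, so the standard assay is appropriate.

**Action:** Keep the recordings. Subtract each animal's baseline from its sustained CL response, then compare genotypes within each sex, adjusting for body mass. Interpret a reliably smaller increase as reduced thermogenic capacity.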